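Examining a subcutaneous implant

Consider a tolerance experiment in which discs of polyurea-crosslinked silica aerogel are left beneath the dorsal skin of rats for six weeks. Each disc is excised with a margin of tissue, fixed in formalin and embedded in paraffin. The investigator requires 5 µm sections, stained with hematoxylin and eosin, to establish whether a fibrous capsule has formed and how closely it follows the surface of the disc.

Collect these sections on egg albumin-coated glass, the best-supported choice for keeping the disc in place through staining and coverslipping. Although the aerogel withstands paraffin processing and microtomy, it is easily shed from poly-L-lysine, silane and Superfrost slides in the early staining baths. The expected result on those surfaces is tissue surrounding a disc-shaped gap, from which capsule contact cannot be judged. Retention rates have not been established, so take a trial section through the whole procedure and verify that the disc remains before mounting the rest.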